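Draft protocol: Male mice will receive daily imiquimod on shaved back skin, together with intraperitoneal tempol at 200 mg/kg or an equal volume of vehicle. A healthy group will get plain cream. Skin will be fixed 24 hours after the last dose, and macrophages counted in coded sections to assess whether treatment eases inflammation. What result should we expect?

Comments: Repeated injections could affect inflammation through stress, but the vehicle group receives the same handling.

The day between dosing and collection might also matter, since a delay conceals any response that reverses as soon as treatment wears off. Skin 3-nitrotyrosine behaves that way in these mice. Its blot signal drops within 30 minutes of tempol and is back at diseased levels a day later, so that assay needs skin taken about half an hour after injection.

This protocol counts macrophages, however, and daily tempol reduces their influx despite the chemical rebound. The customary endpoint suits that measurement. Expect more macrophages in diseased than in healthy skin, and fewer with tempol than with vehicle.

1. Dose the groups as drafted.
2. Fix the skin 24 hours after the last injection.
3. Count the coded sections and compare groups, treating each mouse as one replicate.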